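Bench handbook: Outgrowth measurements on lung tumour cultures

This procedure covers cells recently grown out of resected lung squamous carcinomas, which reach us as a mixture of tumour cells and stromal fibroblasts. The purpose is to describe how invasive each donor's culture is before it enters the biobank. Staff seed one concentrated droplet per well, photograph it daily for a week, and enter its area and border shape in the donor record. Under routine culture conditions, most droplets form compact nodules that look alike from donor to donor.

The two choices that matter most are the gel and the feed. They are borrowed from a small amount of head and neck cancer work and remain unproven for lung, so step 6 is compulsory.

1. Dilute Matrigel to 4 mg/mL and add no collagen I. Although collagen is a familiar way to promote outgrowth, fibroblasts in a crowded droplet draw its fibres inward and can ruin the gel in some five days. Donors with active stroma would be recorded as having deceptively small outgrowths. Treat even low doses as suspect.
2. Prepare conditioned medium from tumour-derived fibroblasts, preferably myofibroblastic and at about the fourth passage. Culture them in DMEM/F12 containing 10% fetal bovine serum, collect at 80–90% confluence, centrifuge, and sterilise through a 0.22 µm membrane. Pool before freezing at −80°C so that donors are compared in identical medium.
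3. Make the feed from equal parts of that stock and complete Endothelial Cell Growth Medium 2. This provides the push to invade in place of collagen. Avoid expanding cultures on plastic in endothelial medium alone, because the fibroblasts may disappear.
4. Dispense 30 µL of gel into each well of a 96-well imaging plate and leave it for two hours. Deposit 5,000 cells in 5 µL at the centre of the surface, where they grow faster and form more elaborate shapes than when buried.
5. Cover with feed and renew it at two- to three-day intervals. This schedule is a working convention that has not been optimised.
6. Qualify every donor using untreated wells kept for the entire week. Gel withdrawing from the wall, particularly from the fifth day, or fibroblasts growing across the well floor makes the measurements unreliable.
7. Log area and the shape index perimeter²/(4π × area). Higher values indicate a less circular border.
8. Label endpoint wells for E-cadherin and vimentin to show that tumour cells and fibroblasts both persisted. Exclude double-positive cells from the fibroblast count, as they may be partly mesenchymal tumour cells.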